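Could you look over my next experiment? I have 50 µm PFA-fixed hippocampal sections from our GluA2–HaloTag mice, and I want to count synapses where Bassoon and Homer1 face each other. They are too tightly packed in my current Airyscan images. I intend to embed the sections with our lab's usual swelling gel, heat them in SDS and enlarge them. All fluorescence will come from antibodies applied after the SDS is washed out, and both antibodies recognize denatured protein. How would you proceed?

Hot SDS is the standard treatment, and its weakness is that dye already bound to a protein can leave with that protein. This matters when quantifying HaloTag ligands. In that case I would use light anchoring, a high-acrylamide, low-acrylate gel and three one-hour water washes to reach twofold without softening, trying one section first because labs report differing outcomes.

Your fluorescence arrives after denaturation, so there is no bound dye to lose. SDS also helps antibodies reach crowded synaptic proteins. Keep your plan.

1. Record landmarks, then anchor and embed with your established recipe.
2. Denature at its normal time and temperature.
3. Rinse out the SDS thoroughly, block, and apply primary and secondary antibodies. Include a control without primaries.
4. Expand as you normally do, and inspect the first gel for clean staining and undistorted anatomy.
5. Image, align the channels and count apposed pairs.
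6. Divide the imaged volume by the cube of the measured expansion factor, and report pairs per original tissue volume.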